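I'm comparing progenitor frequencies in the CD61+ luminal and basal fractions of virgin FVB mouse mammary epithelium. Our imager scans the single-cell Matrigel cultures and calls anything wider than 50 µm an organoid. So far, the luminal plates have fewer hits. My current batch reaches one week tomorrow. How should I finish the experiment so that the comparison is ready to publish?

Most people would first adjust the size cutoff and add mice, but any shared cutoff still favours bigger clones. Around half of productive luminal wells can look blank, creating a false frequency difference.

Tomorrow, scan the plates unfixed, then harvest each well into its own secondary colony assay, whether or not the imager found anything. Use feeders, 5% oxygen and 10 µM Y-27632, diluting only large clones. Count epithelial colonies 6–7 days later. Publish two measures: the proportion of wells giving any colonies, and each positive clone's count corrected for dilution.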